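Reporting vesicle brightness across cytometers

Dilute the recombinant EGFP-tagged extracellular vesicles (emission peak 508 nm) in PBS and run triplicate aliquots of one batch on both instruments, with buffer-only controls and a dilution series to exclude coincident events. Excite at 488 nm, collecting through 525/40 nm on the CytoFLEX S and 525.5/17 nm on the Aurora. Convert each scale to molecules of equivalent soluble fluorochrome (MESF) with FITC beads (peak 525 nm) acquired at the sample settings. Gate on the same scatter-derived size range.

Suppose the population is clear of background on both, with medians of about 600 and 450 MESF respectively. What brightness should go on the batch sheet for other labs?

Your dilution series, buffer controls and shared size gate make coincidence, background and different sampled populations unlikely explanations for the gap. What they can't check is whether FITC beads put EGFP on the same scale in both instruments. Calibration cancels a filter's effect only when the standard and sample have the same emission spectrum, and yours peak 17 nm apart.

The CytoFLEX collects from about 505 to 545 nm, which includes both peaks. The Aurora collects from about 517 to 534 nm, which is centred on the FITC peak but catches only EGFP's falling shoulder. As a rough estimate from the spectral shapes, the wide filter passes around 60% of either dye's emission, while the narrow one passes around 30% of FITC's and 20 to 25% of EGFP's. Identical vesicles should therefore read roughly 20 to 30% lower on the Aurora. Your 450 against 600 is 25% lower, so the mismatch has the right direction and is large enough to explain the whole difference. Extrapolating from bright beads to dim vesicles could add some error, but you don't need it to account for these numbers.

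Neither instrument is necessarily wrong, but each value belongs to its own filter. Their average of 525 would have no transferable meaning, and neither number is a count of EGFP molecules, since the two fluorophores also differ in absorption and quantum yield.

I wouldn't put a single FITC MESF value on the sheet. For now, list "about 600 FITC MESF, CytoFLEX S, 488 nm excitation, 525/40" and "about 450 FITC MESF, Aurora, 488 nm excitation, 525.5/17", with the bead lot, size gate and a note that the values depend on the filter. For one figure that other labs can use, recalibrate both instruments with an EGFP standard, confirm that the medians converge, and report EGFP equivalents.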